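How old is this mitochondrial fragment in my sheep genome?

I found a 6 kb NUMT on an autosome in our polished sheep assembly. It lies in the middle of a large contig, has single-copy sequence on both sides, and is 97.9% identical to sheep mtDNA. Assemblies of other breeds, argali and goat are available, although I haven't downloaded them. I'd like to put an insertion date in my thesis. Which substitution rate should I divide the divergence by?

Your 97.9% comes from just one polished assembly. Mitochondrial reads are abundant and can apparently replace a NUMT's bases while leaving its location correct. A copy that is really about 90% identical could then look like yours, and its date would be roughly fivefold too young. The mechanism is inferred and most loci are fine, but test yours before choosing a rate.

1. Download those assemblies and search with your flanks. Score an absence only where the flanks join without the insert.

2. Align every copy to the same sheep mitogenome, pasted twice end to end because it is circular. **Compare the identities, since presence alone won't reveal the problem.** They should be nearly equal. Suspect yours if it is several points higher, especially against closely related breeds.

3. If they disagree, or yours is the only copy, rebuild it from raw long reads anchored in the flanks or from flank-anchored amplicons. Failing that, call the identity unverified and the insertion possibly much older than it looks.

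4. Bracket the age. Sharing with goat puts it before that split, while a clean empty site suggests it came later. Use several genomes, since introgression and misassembly can mislead.

5. Date the corroborated sequence using alignments over 150 bp, without the control region. If it is under about 10 million years old and above 80% identity, reconstruct the clade's ancestral mitogenome, of age T. Where ancestor and modern mtDNA differ, find the fraction f of sites at which the NUMT has the modern base. The age is (1 − f) × T. If it is older, use K/(Vmt + Vnuc). K is the NUMT-to-mtDNA Kimura distance, Vnuc is about 2.2 × 10⁻⁹ per site per year, and Vmt is that segment's distance divided by twice the divergence time, averaged over species pairs.

6. Check against your bracket and the NUMT's place in a mitochondrial tree. Estimates often miss their brackets, so give a range.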